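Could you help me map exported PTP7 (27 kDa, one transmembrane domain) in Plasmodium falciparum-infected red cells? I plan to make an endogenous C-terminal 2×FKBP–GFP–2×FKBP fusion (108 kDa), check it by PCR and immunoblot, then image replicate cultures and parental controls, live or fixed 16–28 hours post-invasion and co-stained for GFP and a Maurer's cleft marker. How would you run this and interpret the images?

If your map turned out wrong despite clean controls, the likeliest culprit would be the tag. PCR confirms integration, the blot confirms an intact fusion, and parental cells establish background, but none shows that PTP7 carrying an extra 81 kDa goes where the native protein does.

To mislead you, the tag would have to block export or mask a targeting signal. Mass alone is a weak reason to expect a block, because proteins cross the vacuole membrane unfolded, and GFP and unliganded FKBP are generally compatible with export. The N-terminal export information is untouched, and the endogenous promoter avoids overexpression. A serious block would also show itself as fluorescence within or around the parasite. Subtler mistargeting after export would be harder to spot, but nothing you describe points to it, so I consider it unlikely to change the main pattern.

Fixation could also mislead by washing out a mobile pool, particularly with acetone or methanol. Your live images cover that well.

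I would go ahead, keeping rapalog out of the cultures. Confirm both integration junctions, loss of the unmodified locus and a band near 108 kDa with little free GFP. Synchronise tightly and sample at about 16, 20, 24 and 28 hours. Image live cells promptly at 37°C, then co-stain fixed cells for GFP and REX1 or SBP1, using identical settings for parental cells and single stains to check bleed-through. Score overlap within the red cell cytoplasm, excluding the parasite and its autofluorescent food vacuole.

I expect exported puncta, many at Maurer's clefts. Read reproducible overlap as cleft association, and marker-negative puncta as other compartments, possibly vesicles or J-dots, which need their own markers. Some signal in the parasite is compatible with protein in transit. Report this as the location of endogenously tagged PTP7, bearing in mind that light microscopy cannot distinguish cleft membrane from closely attached vesicles.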